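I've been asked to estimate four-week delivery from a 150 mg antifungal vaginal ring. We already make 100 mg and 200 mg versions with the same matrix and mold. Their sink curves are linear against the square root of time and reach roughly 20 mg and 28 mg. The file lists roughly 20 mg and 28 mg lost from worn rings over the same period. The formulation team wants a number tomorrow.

I should use ordinary square-root scaling and quote about 24 mg, from 20 × √(150/100). Working down from the heavier ring gives 28 × √(150/200), which is also about 24 mg.

What could make that wrong? With a poorly soluble drug, the small amount of vaginal fluid can apparently saturate even while absorption continues. Delivery then depends on how quickly dissolved drug is removed, and adding more to the ring achieves little. If that were happening, I would see worn rings losing nearly equal masses at both strengths, well short of their sink values.

Our file shows that loss during wear matches sink release at both loadings. The fluid is evidently keeping up even with the 200 mg ring, and my target lies below that. Both rings also keep most of their drug, so depletion won't upset the scaling.

I have no reason to fit slowing factors for the individual loadings. I'll send the estimate with a note that it applies to this drug, matrix, ring size and wear period.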